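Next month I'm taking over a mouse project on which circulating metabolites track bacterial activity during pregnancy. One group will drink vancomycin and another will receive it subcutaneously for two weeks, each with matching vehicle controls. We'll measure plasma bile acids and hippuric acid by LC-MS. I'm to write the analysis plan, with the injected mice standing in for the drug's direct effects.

That stand-in needs checking. An injected antibiotic can partly mimic oral dosing in plasma, as happens in rats, though I don't know whether it will in these mice. If any shared response is bacterial, subtracting it would understate the bacteria's role.

I'll collect pellets from injected and vehicle mice before dosing and around day 7, then measure drug and fecal bile acids. Detectable drug or a bacterial shift means trying and verifying another route. Clean results let me proceed provisionally and retest at the end. Without pellet data, I'll compare each route only with its own vehicle.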